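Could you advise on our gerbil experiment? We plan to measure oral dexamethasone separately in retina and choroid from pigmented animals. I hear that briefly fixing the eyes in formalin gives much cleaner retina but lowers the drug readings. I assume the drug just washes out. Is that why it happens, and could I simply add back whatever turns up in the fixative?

In rats, fixation gives nearly pigment-free retina and lowers posterior dexamethasone, by about half in albinos and 30% in pigmented animals. Leaching and swelling are both possible, but neither is established, and drug in the bath can't be assigned to one layer.

Fix your gerbil eyes in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. In about three dosed animals, compare whole posterior weights and drug amounts against fresh fellow eyes, and assay the bath. Skip the add-back, and publish approximate retinal values alongside any bias you find.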